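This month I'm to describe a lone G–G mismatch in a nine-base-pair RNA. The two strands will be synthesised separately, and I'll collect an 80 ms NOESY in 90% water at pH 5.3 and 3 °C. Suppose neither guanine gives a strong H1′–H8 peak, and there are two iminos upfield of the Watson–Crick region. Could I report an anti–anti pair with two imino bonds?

That argument leans on a missing signal, at a place where the partners might not keep their positions. Continual rearrangement can blur a peak away even though the contact behind it is short. If my guanines share the syn role, I could lose its signature and report the wrong geometry. Counting iminos wouldn't rescue me, since chilled acidic buffer can keep an unbonded one visible.

So I couldn't report that. The result would fit an exchanging Hoogsteen pair, syn–anti one moment and anti–syn the next, with one imino on a carbonyl and the other in solvent. I'll start there and trap one form by replacing a single mismatched guanine with N1-methylguanosine. I'll claim syn–anti if its C8 falls roughly 4 ppm downfield of anti values, its H1′–H8 NOE nears cytosine H5–H6, and the syn imino vanishes with the others essentially undisturbed.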